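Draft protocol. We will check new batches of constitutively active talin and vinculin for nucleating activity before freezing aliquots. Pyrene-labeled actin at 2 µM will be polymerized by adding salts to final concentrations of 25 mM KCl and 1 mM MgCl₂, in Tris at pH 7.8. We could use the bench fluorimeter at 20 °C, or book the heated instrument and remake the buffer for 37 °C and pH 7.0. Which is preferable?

Comments. Adding salt to a cool, alkaline assay recalls a known source of false negatives, in which one inhibitory feature of the cell is reproduced without the features that counter it. For this pair, nucleation at 20 °C and pH 7.8 weakens at 50 mM KCl and is gone at 75 mM, probably through screening of electrostatic contacts. Your KCl stops at 25 mM, however, where active complex nucleates strongly. The bench instrument will answer your question.

1. Keep the buffer as drafted and run at 20 °C.
2. Record actin alone, each protein separately and both together, at low micromolar concentrations.
3. Divide each maximum slope by the actin-only value.
4. Freeze the batches if the pair clearly outpaces the controls.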